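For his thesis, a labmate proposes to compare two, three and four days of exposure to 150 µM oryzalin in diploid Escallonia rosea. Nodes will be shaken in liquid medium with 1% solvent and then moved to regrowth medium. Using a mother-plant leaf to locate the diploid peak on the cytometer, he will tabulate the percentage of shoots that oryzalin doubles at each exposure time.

The main change I would make is to pair each exposure with drug-free jars. Two to four days of shaking with solvent can be followed by a few tetraploids and mixoploids in E. rosea without any antimitotic. His table would assign all of these to oryzalin. The mother-plant leaf cannot reveal them, since it has been through neither the shaker nor regrowth.

An upward trend over days would not rescue the design, because time in solvent and time on the shaker increase along with drug exposure. Whether those stresses cause doubling is untested, but his comparison could not exclude it.

He should distribute one batch of nodes randomly over all six combinations, in several jars apiece, with equal solvent throughout. Losses can be severe, so he should cut enough for about 60 control survivors per duration. Each survivor supplies one shoot. His table should show treated minus same-duration control percentages, with confidence intervals and separate columns for tetraploids and mixoploids.

I would approve the revised plan, with an exposure called effective only where it clearly beats its own control.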